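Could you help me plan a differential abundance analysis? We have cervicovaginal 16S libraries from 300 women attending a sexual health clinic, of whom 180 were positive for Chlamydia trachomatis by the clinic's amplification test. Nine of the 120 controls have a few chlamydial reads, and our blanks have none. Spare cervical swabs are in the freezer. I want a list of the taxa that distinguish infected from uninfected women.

A list built on the clinic's labels would probably count infected women as controls. The diagnostic detects fewer organisms than sequencing needs, but only if its swab collects them, so those reads cannot be dismissed as cross-talk.

First, estimate the infected share of negatives as p(1−Se)/[p(1−Se)+(1−p)Sp], using prevalence p, clinical sensitivity Se and specificity Sp. At 60% prevalence and near-perfect specificity, sensitivities of 90–98% give about 13% down to 3%. Your 7.5% fits.

Next, run replicate chlamydia-specific qPCR on fresh extracts of the nine spare swabs. Expect most to confirm, although the evidence for that expectation is thin. Include blanks and women negative by both methods, since similar positivity there would undermine the confirmation.

Move confirmed women into the infected group. Leave every diagnostic-positive woman there too, even without reads, because sequencing misses many infections.

Then run your comparison, leaving Chlamydia itself out of the tested taxa. Repeat it with the original labels to see which findings depend on the change.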